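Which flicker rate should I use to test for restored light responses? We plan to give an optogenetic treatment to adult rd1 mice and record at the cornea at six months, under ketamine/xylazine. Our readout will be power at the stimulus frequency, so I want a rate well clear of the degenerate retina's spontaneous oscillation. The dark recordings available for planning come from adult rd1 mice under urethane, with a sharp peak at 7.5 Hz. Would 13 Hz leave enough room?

**Best answer:** Most people would look at that spectrum and pick a quiet frequency a few hertz above the peak. Here that puts your stimulus inside the oscillation. In adult rd1 mice, the 1 Hz wide corneal peak seen at 7-8 Hz with urethane becomes a band about 5 Hz wide, centred at roughly 10-15 Hz, with ketamine/xylazine. At six months its centre is around 14 Hz. Spontaneous power could bury a weak response at 13 Hz or be mistaken for one.

Choose the rate from new dark recordings of six-month-old rd1 mice given your test anaesthetic. Use intraperitoneal ketamine at 87.5 mg/kg with xylazine at 10 mg/kg, which lasts about an hour. Average the spectra of five-second epochs, then fit Gaussian peaks over a background to the log power. Mark the range covered by all the animals' peaks.

Drop 13 Hz for now. Pick a rate outside that measured range, away from breathing and heartbeat lines and within what your optogenetic protein can follow, and compare each flicker recording with the same mouse's dark baseline.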